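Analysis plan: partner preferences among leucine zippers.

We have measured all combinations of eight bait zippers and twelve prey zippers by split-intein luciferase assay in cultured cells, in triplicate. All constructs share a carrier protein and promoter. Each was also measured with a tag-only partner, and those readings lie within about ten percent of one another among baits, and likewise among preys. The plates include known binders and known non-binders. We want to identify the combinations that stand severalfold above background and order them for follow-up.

We will use ordinary ratio normalization. For each pair, we will average the replicate signals to obtain S and calculate S/(B × P), where B and P are the bait and prey tag-only signals. We will rank these ratios, compare them with the binding and non-binding controls, and retest the leaders in a fresh transfection.

This ratio can mislead when B × P spans orders of magnitude and background grows more slowly than that product. Division then favors scarce proteins, and pairs should be scored against a log-log line fitted to presumed negatives. In our panel, the tag-only readings are nearly uniform, so the product differs by only about a fifth between the extremes. Any overcorrection across so narrow a range is small beside the severalfold differences we seek, and there is too little spread to estimate a useful slope. No background fit is therefore planned.

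Pairs whose ratios differ by less than replicate scatter will be treated as tied. Low readings will be reported as undetected in this tag orientation.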